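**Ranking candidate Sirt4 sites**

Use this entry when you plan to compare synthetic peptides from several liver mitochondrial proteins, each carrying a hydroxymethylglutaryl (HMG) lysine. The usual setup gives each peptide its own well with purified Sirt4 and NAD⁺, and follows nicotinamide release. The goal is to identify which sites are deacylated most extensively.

1. Start by measuring each deacylated product by LC-MS under the plate's conditions. With HMG-CPS1, Sirt4's nicotinamide output is twice to three times the MS-measured conversion, and no-peptide blanks leave that discrepancy intact.
2. Calibrate substrates and products with standards, and check that losses match gains, because peptides can ionize differently.
3. Include acetyl-CPS1 in both assays, because its readouts agree.
4. Compare the readouts for each candidate separately, since the ratio is not established for other HMG peptides.
5. Rank the sites by calibrated product, because unequal ratios could reorder a nicotinamide ranking.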